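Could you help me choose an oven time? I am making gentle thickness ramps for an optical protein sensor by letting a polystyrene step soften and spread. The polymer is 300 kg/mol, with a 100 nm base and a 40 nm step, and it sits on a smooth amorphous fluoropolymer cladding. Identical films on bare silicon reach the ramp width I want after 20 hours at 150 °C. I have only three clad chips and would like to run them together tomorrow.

Plan on about two hours, because twenty would spread the ramp too far. Your melt will slide over the cladding. Gentle flow suppresses this slip, but only short chains have slip lengths of tens of nanometres. Beyond about 100 kg/mol, the length b settles around 300–350 nm, a scale set by monomer size multiplied by the monomer count between entanglements. Divide the silicon time by F ≈ 1 + 3b/h₀. With h₀ = 120 nm (base plus half the step), F is roughly nine. Image one chip early before committing the others.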